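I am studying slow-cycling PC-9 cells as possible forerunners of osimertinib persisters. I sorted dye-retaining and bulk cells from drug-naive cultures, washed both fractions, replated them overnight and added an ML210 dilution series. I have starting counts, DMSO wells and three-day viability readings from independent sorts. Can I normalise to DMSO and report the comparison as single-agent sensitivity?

Yes, you can. Overnight replating becomes a concern when cells have come out of a kinase inhibitor, because the target may stay suppressed even in vehicle wells. Your fractions came from drug-naive cultures, so there is no earlier inhibition to linger.

Divide each reading by its own fraction's DMSO mean, fit a curve for each sort, and compare the fractions with sorts as replicates. Use your starting counts to account for their different growth rates. Then report the result as single-agent ML210 sensitivity in slow-cycling versus bulk cells.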